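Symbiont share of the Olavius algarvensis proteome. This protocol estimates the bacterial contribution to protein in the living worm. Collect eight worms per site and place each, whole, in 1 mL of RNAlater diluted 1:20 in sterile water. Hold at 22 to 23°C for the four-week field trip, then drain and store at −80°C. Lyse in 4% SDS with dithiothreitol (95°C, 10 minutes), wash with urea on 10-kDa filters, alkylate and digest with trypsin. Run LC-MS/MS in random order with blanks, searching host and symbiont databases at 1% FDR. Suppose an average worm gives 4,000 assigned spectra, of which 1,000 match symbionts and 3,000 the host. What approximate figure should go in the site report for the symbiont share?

The arithmetic gives 1,000 out of 4,000, or 25%, but I need to follow the protein from the living worm to those spectra. It first spends four weeks in the storage liquid. RNAlater preserves protein because concentrated ammonium sulfate precipitates it and suppresses enzymes and microbes. Diluted twentyfold, it contains very roughly 0.2 M salt, far too little to salt out most proteins. The residual EDTA and mild acidity won't stop lysosomal proteases. I would expect the worm to die and decompose.

Would degradation matter to a ratio? If both partners lost protein equally, I would mostly lose identifications. But host cells have fragile membranes and abundant lysosomal enzymes, while the symbionts have bacterial envelopes and lie beneath the cuticle, so equal losses are unlikely. Protein leaking from this tiny worm enters a vastly larger volume, which is drained away. Small fragments remaining in the carcass can pass through the 10-kDa filter, and other partly digested proteins yield nontryptic peptides that a standard search misses. Surviving bacteria may also turn over protein, and decomposers may consume either partner. Freezing and hot SDS come too late, and blanks and FDR control cannot reveal what was lost.

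The imbalance needn't be extreme. If half the host protein disappeared while symbiont protein survived, a true share of about 14% would read as 25%. Differences that large are plausible after a warm month. I think overestimation is likelier, but symbionts can lyse too, so I can't derive a correction.

I would therefore report no figure for the living worm from these samples. The 25% describes only assigned spectra from the decomposed remains. I would collect worms into undiluted RNAlater or flash-freeze them, and check the field preservation against freshly frozen worms from the same site.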